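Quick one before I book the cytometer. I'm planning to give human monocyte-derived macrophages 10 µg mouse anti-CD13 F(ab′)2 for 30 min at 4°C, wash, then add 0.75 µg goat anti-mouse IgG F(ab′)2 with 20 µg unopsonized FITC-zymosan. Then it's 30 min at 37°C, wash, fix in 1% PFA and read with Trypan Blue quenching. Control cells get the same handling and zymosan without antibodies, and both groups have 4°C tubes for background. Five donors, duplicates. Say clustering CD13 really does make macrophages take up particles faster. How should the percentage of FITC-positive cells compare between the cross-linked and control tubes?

Let's start with what we count. A cell becomes positive once it holds one unquenched particle, so faster uptake raises the percentage as long as some capable cells are still empty at 30 minutes. Could we hit that ceiling? At roughly twenty million particles per milligram, 20 µg is about 400,000 particles. If we have a few hundred thousand cells per tube, that is only one or two each, so there should be room for an increase. With far fewer cells, the difference could shift into brightness per cell.

Next we should ask whether the goat fragments could change uptake themselves, since the control lacks them. They would have to coat the zymosan and engage a receptor, or stimulate the cells directly. But they have no Fc region, they are directed against mouse IgG, and we are adding only 0.75 µg. Even a little adsorbed fragment gives Fc receptors nothing to grip, while zymosan is already a strong ligand for dectin-1. We would need substantial contamination with intact IgG or endotoxin, which is unlikely with a good reagent. A secondary-only tube would document this, but I wouldn't expect it to move.

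Finally, we are quenching after fixation, which can let Trypan Blue into cells and dim internalised particles. To erase the comparison, it would have to push most of these very bright particles below the gate. After brief fixation in 1% PFA, some dimming shared by both groups is more likely, so we should read promptly and keep the time in dye constant.

So we should see a higher percentage of FITC-positive cells in the cross-linked tubes than in the controls, after subtracting each group's 4°C background. The size will vary by donor, so we compare within donors and record fluorescence per positive cell as well. Go ahead and book the cytometer.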